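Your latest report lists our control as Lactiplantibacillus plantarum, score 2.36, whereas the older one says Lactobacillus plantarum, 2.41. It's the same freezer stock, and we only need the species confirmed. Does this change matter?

No, it doesn't matter. Both names refer to the same species, and your control is confirmed on both reports.

The genus Lactobacillus was split in 2020, and Lactobacillus plantarum became Lactiplantibacillus plantarum. The newer report simply uses the current name. The difference between 2.41 and 2.36 is ordinary variation between runs, and both are comfortably above the usual species threshold of 2.0.

There is no need to retest or replace the stock. Write "Lactiplantibacillus plantarum (formerly Lactobacillus plantarum)" in your control record, and in the specification at its next revision, so that nobody mistakes it for a mismatch.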